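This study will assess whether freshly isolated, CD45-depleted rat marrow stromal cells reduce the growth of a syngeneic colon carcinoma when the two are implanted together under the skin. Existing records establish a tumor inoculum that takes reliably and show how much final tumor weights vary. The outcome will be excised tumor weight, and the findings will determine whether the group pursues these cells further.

The primary contrast will be 0.1 stromal cells per tumor cell versus tumor alone. A conventional test at equal numbers or above could miss activity, because in mouse melanoma suppression can be distinct at 0.1, marginal at 1, and undetectable at 2. Laboratories disagree about stromal effects, and transfer to rat carcinoma is unknown, so investigators must titrate afresh.

The tumor inoculum will stay fixed across ratios of 0, 0.03, 0.1, 1, and 2. Allocation will start from about twelve animals per group, adjusted for the recorded variability. CD45-positive cells at 0.1 will serve as the specificity control.

Each ratio will be analyzed as a separate category, giving its difference from control with a confidence interval. Secondary contrasts will be adjusted for multiplicity. We will neither pool stromal groups nor rely on a linear trend, since either could conceal an effect confined to low doses.

A null at high ratios will direct follow-up toward fewer stromal cells. The best ratio will be confirmed independently, and conclusions will cover only the doses examined.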